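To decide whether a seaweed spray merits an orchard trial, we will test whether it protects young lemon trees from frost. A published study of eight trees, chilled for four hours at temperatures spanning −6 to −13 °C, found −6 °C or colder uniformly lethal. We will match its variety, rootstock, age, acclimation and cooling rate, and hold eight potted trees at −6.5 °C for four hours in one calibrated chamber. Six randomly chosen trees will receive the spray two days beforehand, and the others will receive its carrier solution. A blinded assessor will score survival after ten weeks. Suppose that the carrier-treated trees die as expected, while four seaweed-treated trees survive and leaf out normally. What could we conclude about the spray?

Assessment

Four survivors among six sprayed trees would look striking if death at −6.5 °C were otherwise certain. Handling offers little reason to doubt the observation. Allocation is random, the carrier controls for wetting, and blinded scoring at ten weeks should distinguish recovery from delayed death. Small temperature differences within the calibrated chamber could affect individual trees, but should not systematically favor the spray.

The concurrent comparison, however, contains only two controls. If the spray did nothing and four trees were going to survive regardless, all four would fall in the sprayed group in 15 of 70 equally likely arrangements. That is about one chance in five, so any strong conclusion must depend on the published deaths.

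Those eight trees were spread from −6 to −13 °C, a detail lost in the phrase uniformly lethal. Death at −10 or −13 °C says almost nothing about survival at −6.5 °C, and perhaps only one or two trees were tested near the mild end. Matching variety, rootstock and acclimation makes those trees relevant without making them more numerous. Even adding two to the present controls gives only four deaths in four, which is compatible with untreated survival of up to about 50 percent. The chance of so favorable a split would still be about 7 percent.

Natural survival is also physically plausible. The chosen temperature is only half a degree beyond the mildest reported lethal exposure, and trees vary in hardiness and in when ice first forms. Some could remain supercooled or retain living buds without any treatment.

The result would be encouraging, but would clearly fall short of showing that the spray protects against frost. The main risk is that this exposure spares some untreated trees anyway. Before committing to an orchard trial, repeat the chamber test with equal randomized groups of about twelve trees each, so that untreated survival is properly measured.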